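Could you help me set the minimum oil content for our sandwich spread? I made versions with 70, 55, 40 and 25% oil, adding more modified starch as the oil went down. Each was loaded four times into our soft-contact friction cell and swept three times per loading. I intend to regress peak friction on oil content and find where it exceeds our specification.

Fit a separate curve for each sweep number, starting with sweep 1, and average peaks only across the four loadings. Repeated sweeps progressively work the spread, and friction can fall most in the starchiest versions. Omitting the first as running-in, or pooling all three, could flatten your regression and put the oil minimum too low. Check this by plotting each loading's (μ₁ − μ₃)/μ₁ against oil content. Unless your specification names a particular shear history, choose an oil level that passes in every sweep, and confirm it with new batches.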